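Dear colleague,

Anyone following bacteria in mice would assume that weeks of negative fecal cultures mean the strain has gone. Yet it can still be recovered from the gut itself. Nobody knows why, but appearing in feces evidently takes more than being present.

Enzymologists meet something similar when they test amino-acid-activating enzymes by isotope exchange, which needs the reaction to run in reverse. A functional enzyme can be silent, probably because it hardly reverses, while a forward assay detects it. The mechanisms differ, but both negatives concern a further step that the real thing needn't include.

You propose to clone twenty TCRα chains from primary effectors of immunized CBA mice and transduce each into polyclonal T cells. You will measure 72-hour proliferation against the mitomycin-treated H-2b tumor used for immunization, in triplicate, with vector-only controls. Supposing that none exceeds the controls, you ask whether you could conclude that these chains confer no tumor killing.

Your proposal also watches one event to learn about another. Division is your fecal culture or isotope exchange, and the ability to kill is what could persist unseen. You could say only that proliferation against this tumor was undetected. The evidence is slender, but such a screen can miss about half the chains that confer killing, perhaps because tumor cells offer little costimulation. You might abandon a useful panel.

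Please run splenocytes from an H-2b strain alongside the tumor. Treat them with 25 µg/mL mitomycin C for 45 minutes at 37°C, wash three times, and plate 300,000 with 100,000 responders, using CBA splenocytes as controls. Keep any chain that passes either assay. Then let killing decide, using fluorescent tumor at 2:1 for 24 hours, propidium iodide and a syngeneic control tumor. With only twenty chains, test the double negatives too before you call any inactive.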